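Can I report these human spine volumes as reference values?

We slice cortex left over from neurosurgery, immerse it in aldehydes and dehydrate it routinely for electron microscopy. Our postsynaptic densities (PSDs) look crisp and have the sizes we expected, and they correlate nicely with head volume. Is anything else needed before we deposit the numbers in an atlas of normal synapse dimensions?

Yes, calibrate heads and PSDs individually. Normal PSDs cannot vouch for heads, which may lose nearly half their volume in this preparation while PSD size and the correlation survive.

Alongside the raw data, list provisional estimates using ×1.22 for head diameter, ×1.81 for head volume and ×1 for PSDs. One shared factor would oversize PSD areas by half.

Those figures come from mouse slices, and not every lab sees the effect. High-pressure freeze part of your next specimen and compare each structure's size distribution before calling anything a reference value.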